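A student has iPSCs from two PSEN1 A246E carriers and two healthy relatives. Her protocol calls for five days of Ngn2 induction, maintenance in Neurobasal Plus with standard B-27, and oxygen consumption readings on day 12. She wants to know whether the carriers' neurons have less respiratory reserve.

Standard B-27 supplies vitamin E, glutathione, catalase and superoxide dismutase. Reserve is maximal divided by basal mitochondrial respiration. If oxidative stress lowers the mutant's maximum, these protectants could preserve it, making the genotypes look alike. It follows that her primary comparison should use B-27 minus antioxidants for all four lines from day 5.

The deficit also needs time, so she should read days 12 and 20. Ngn2 alone may require the later date, while added miR-9/9* and miR-124 favor the earlier. Because laboratories report mixed outcomes, she should test this reasoning with sister wells in standard B-27.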